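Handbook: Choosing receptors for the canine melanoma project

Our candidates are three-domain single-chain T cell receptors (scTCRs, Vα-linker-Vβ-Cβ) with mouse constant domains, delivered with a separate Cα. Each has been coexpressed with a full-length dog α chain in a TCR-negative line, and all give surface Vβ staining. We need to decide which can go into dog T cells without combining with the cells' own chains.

Retest with full-length β and Cα as competitors before rejecting anything. Nearly any lone α rescues an scTCR because it has no other partner. In T cells, β captures α while Cα competes for the scTCR, so expect severalfold less mispairing.

1. Silence each scTCR with a CDR3α point mutation. Verify that, with Cα, it reaches the surface without binding multimer. Binding restored by intact parental α then proves Vα replacement, which could create new specificities. An unsilenced construct can bind just by borrowing Cα.
2. Express both versions alone (A), with Cα (B), with α (C), with α and β (D), and with α and Cα, with and without β (E). Base rejection on D and E, because they include competition.
3. Use parental α and several unrelated dog α chains, since their strengths differ. Avoid murinized α, which exaggerates pairing with mouse Cβ. Take a nonparental β from another Vβ family so it neither rebuilds the receptor nor confuses staining.
4. Measure the scTCR's Vβ and cognate multimer. CD3 cannot reveal mispairing once αβ receptors form, nor can Vβ once Cα is supplied.
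5. Calculate (D − A)/(B − A) from Vβ fluorescence. Favor low values, little restored binding, and strong unsilenced binding in E. Compare against replicate variation, because this unvalidated index has no cutoff.
6. In primary T cells, compare silenced scTCR plus parental α against silenced scTCR plus Cα, since cell lines can miss residual replacement. Test function with titrated peptide and processed antigen, because saturating peptide magnifies the effect.
7. If mispairing persists, try a disulfide between Vα and the linker's C-terminal end. It can curb replacement, although Cα borrowing remains.

The supporting evidence is thin and establishes neither clinical safety nor use with CD3ζ fusions. Step 6 is our check that it carries over to dogs.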